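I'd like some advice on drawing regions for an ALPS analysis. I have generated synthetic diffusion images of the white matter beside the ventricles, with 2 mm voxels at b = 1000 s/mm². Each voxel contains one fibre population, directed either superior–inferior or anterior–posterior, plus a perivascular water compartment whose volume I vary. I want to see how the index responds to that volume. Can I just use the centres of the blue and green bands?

Yes, you can. Colour misleads when hidden left–right axons add to Dxx, as can happen in real brains, where you would avoid voxels with an eigenvalue ratio λ2/λ3 above about 1.8. Your voxels each have one fibre population, so nothing crosses, and masking could only discard signal you deliberately added.

Centre a 2 × 2 voxel region in each band on the ordinary colour map. Keep those positions for every run, calculate (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc), and plot it against perivascular volume.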